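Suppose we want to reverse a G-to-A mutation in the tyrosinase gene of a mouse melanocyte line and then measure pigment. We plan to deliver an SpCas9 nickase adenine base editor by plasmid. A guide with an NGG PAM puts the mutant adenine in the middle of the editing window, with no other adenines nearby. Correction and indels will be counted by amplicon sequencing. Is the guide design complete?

Corrected reads arise when a change on one strand is copied into the other, and nicking the unedited strand favors that outcome. A prime editor nicks the strand it rewrites, so nicking the opposite strand takes a second guide. That is when it is worth searching NAG as well as NGG PAMs for an edit-matching guide.

A base editor, however, deaminates one strand and nicks the other using a single guide. It follows that our well-placed guide already supplies the useful nick. We order that guide and sequence as planned.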